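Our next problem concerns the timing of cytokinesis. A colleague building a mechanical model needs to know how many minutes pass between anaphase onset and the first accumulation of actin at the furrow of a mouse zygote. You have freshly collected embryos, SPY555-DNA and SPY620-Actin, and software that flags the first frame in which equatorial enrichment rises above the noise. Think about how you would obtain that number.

A rushed experiment could overestimate the delay, because faint actin clears the noise late. Small as these dyes are, zygotes reportedly stain much better without their zona pellucida. So dissolve it in acid Tyrode's, retrieve the embryos promptly, wash gently in KSOM, and then label. Establish your exposure on those zona-free embryos, since values borrowed from intact ones could saturate the cortex and hide the enrichment. The improvement has only been described qualitatively, so verify it against intact siblings under equal, unsaturated illumination, and check division against unstained controls before timing anything.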